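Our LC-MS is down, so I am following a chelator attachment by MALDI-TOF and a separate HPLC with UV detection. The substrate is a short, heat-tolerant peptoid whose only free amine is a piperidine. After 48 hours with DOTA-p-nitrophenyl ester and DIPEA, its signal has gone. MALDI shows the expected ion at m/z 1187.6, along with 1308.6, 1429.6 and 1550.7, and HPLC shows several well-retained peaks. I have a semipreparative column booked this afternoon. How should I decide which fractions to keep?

Give the reaction another 3 hours, at 70 °C, before collecting anything. Your ions are 121 apart, which fits the desired conjugate bearing zero, one, two and three extra p-nitrophenyl groups on DOTA. Those groups are heat-labile. Fractionating now would separate out and discard peptoid that could have become product.

Save a reference sample, and check an aliquot for stability in warm base if that is uncertain. Then heat the stirred mixture as it stands, without drying or acidifying it, since the base should assist cleavage.

Afterward, use MALDI on a cooled sample to check that the three upper ions have gone. MALDI intensities are unreliable for quantitation, so judge your gain from equal HPLC injections, in which one peak should grow as the later ones fade. The required time is not firmly established. If adducts linger, heat further and sample hourly, stopping if decomposition begins.

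Once the mixture is cool, remove the solvent and run your C18 column in water/acetonitrile with 0.1% TFA, tracking p-nitrophenol at 317 nm. Keep and lyophilize the 1187.6 fractions that are at least 95% pure, without adducts or metal complexes.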